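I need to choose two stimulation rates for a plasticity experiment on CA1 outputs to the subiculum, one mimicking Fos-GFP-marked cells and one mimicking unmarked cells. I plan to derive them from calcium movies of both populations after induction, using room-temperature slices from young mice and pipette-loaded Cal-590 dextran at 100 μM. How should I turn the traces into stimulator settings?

Get electrical spike counts before choosing either rate. In this preparation, equal spiking produces smaller ΔF/F peaks in marked cells, so one conversion could make their imitation train too slow.

Cell-attached recordings would give you both rates directly. To use the movies, evoke known trains in both populations across several mice under matching conditions, then divide each group's integrated ΔF/F per second by its own integral per spike. That correction remains unproven and needs stable, roughly linear responses. Since a whole experiment depends on these settings, I would program the stimulator from cell-attached rates.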